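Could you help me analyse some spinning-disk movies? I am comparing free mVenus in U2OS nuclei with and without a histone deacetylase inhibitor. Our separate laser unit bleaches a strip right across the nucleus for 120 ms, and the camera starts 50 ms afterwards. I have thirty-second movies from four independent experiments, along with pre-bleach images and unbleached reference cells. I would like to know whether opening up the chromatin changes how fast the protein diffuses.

A strip poses the same difficulty as a spot. Any slow molecules stay under the laser and bleach more deeply, so a few percent can shift a one-component D although fast diffusion is unchanged. Treating your bleach as instantaneous also lowers D. Reports conflict on whether free fluorescent protein has a slow pool, so check your nuclei as follows.

1. Trace each nucleus and allow no flux across its edge. Let each of two pools obey ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where k is the bleaching rate. Start them uniformly at 1 − f and f, with f the slow fraction.

2. Simulate the 120 ms strip bleach and 50 ms wait, tuning k to match your first image. That image alone cannot tell you how each pool was depleted.

3. Sum the pools within the strip and normalise as for the movies. Simulate imaging losses only if you have not corrected them.

4. Fit each condition by least squares with f = 0. Then free f and both coefficients, starting near f = 0.05, 50 µm²/s and 1 µm²/s. Try other starts and include the whole tail.

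5. Average residuals across nuclei, watching the earliest frames. Accept the second pool only where it eliminates a reproducible mismatch. If its coefficient is poorly determined, share it across nuclei and confirm that fixing it at 0.5 or 1 µm²/s preserves your conclusion.

6. Compare fast D and whole-nucleus, pre-bleach f separately, resampling the independent experiments for confidence intervals.

7. If possible, run fluorescence correlation spectroscopy and compare residuals from one- and two-component fits. A bleaching estimate two to three times lower suggests an inadequate model.

A good single-component fit cannot exclude a small pool. Equally, a retained pool only describes the data, because photophysics or anomalous diffusion can mimic one.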